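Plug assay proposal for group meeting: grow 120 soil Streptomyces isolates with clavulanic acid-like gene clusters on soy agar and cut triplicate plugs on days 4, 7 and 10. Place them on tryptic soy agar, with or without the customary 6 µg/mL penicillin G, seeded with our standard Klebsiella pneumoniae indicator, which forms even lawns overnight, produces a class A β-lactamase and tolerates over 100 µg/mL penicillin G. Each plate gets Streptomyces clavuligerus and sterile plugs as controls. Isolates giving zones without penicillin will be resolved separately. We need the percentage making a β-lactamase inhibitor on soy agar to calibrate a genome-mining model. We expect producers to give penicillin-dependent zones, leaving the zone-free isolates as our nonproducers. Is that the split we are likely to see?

A penicillin-dependent zone requires enough inhibitor to bring the indicator's penicillin MIC below the concentration in the agar. The proposed split therefore depends on both the specificity and the sensitivity of that response.

Specificity is reasonably covered. Penicillin-free plates expose ordinary antibiotics, and sterile plugs expose medium effects. Three sampling days also reduce the chance of missing transient production.

Sensitivity is less secure. With an MIC above 100 µg/mL and only 6 µg/mL in the plate, an inhibitor must reduce resistance more than sixteenfold, possibly much more. Moreover, β-lactamase is only part of that resistance. Penicillin G crosses the Klebsiella outer membrane poorly and is subject to efflux, so even complete enzyme inhibition leaves a residual MIC. The customary dose may lie close to that floor, in which case only near-complete inhibition will clear the lawn. A modest producer would then look identical to a nonproducer.

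The S. clavuligerus control would reveal total assay failure. However, it is a strong producer, so its zone cannot show that lower titres or weaker inhibitors are detectable, and both are plausible among wild isolates with merely similar clusters. Triplicates would repeat the same miss. The error runs in one direction, lowering the percentage and teaching the model that some functional clusters are inactive.

The likely split is therefore strong producers versus a mixture of weaker producers and true nonproducers. Since the indicator tolerates far more penicillin, there is room to improve this.

Before screening, titrate penicillin, for example at 6, 25, 50 and 100 µg/mL, against a clavulanate dilution series in soy agar plugs. Run the screen at the concentration that detects the least clavulanate while preserving an even lawn. Report the percentage producing inhibitor above that measured limit, with zone-free isolates labelled as not detected.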